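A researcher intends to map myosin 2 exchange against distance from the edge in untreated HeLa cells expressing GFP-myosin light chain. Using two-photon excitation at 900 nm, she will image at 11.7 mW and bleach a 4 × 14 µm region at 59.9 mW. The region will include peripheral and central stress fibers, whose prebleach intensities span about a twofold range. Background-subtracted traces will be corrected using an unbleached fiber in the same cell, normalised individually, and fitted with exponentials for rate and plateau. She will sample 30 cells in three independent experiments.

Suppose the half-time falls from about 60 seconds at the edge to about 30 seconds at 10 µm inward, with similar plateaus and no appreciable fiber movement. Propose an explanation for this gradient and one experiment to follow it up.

Myosin probably stays bound about twice as long in peripheral fibers, plausibly because greater tension slows its detachment from actin. To test this, sever a peripheral fiber by laser, let recoil finish, and compare its recovery with that of an intact peripheral fiber. A half-time falling towards 30 seconds would support tension dependence.

Free myosin diffuses across a 4 µm strip within a few seconds, so these half-times mainly reflect exchange, at roughly 0.012 per second peripherally and 0.023 centrally. The twofold brightness range should not create the gradient, because each trace is normalised and first-order rates are independent of amplitude. Similar plateaus indicate similar mobile fractions.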